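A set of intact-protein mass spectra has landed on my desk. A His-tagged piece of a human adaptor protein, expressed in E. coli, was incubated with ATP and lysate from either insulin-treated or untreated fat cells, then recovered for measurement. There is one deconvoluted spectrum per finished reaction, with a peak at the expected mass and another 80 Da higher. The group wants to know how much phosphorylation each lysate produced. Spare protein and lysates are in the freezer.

A phosphate adds 80 Da no matter who attached it or when. The expression host can phosphorylate even a protein with no kinase domain, so some of that heavier peak may have been in the stock. If so, these spectra exaggerate both lysates' contributions and understate the fold effect of insulin. Little is known about how widespread this is, which leaves me needing a baseline for this batch.

I'll start with spectra of the stock before and after phosphatase treatment. A peak at +80 Da that shrinks would show existing phosphate. If there is none, I can skip the cleanup.

If it's there, subtraction alone won't free the occupied sites. Provided the kinase doesn't rely on a priming phosphate, I'll strip the batch using untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. Six hours at 37 °C is my first guess, and a pilot will find the dose and time at which the peak levels off. I'll carry a mock incubation along and look for clipped or precipitated protein.

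Next comes Ni-NTA, because any phosphatase carried forward would remove what the lysates add. After dialysis into a phosphate-free, EDTA-free kinase buffer, I'll take another spectrum to see what remains, then aliquot.

Both lysates get rerun with that one batch, initially at 2 µg substrate, 30 µg lysate protein and 50 µM ATP for three hours at room temperature. Each needs a complete reaction quenched immediately, and I'll add a lysate-free control.

From the peak areas, f is the sum of phosphorylated forms divided by the sum of all forms, assuming they ionize similarly. I'll report f(end) − f(zero), measuring everything in one session, checking comparable recovery and confirming that phosphatase removes the gain. That gives the net action of all the kinases and phosphatases in each lysate.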